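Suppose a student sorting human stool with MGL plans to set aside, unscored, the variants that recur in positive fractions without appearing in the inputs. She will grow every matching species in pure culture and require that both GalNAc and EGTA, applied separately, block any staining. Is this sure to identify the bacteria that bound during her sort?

It is not, although it can uncover real binders among apparent contaminants. Sorting collects cells, but sequencing reduces them to a marker that several species may share. Culturing then substitutes a strain whose glycans can depend on its lineage and growth conditions.

It follows that staining blocked by both GalNAc and EGTA establishes specific binding for that culture, without placing it in the sort or the donor. Likewise, failure cannot exclude binding by the original cells. She should proceed, test every match, and report variants and strains as distinct findings.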